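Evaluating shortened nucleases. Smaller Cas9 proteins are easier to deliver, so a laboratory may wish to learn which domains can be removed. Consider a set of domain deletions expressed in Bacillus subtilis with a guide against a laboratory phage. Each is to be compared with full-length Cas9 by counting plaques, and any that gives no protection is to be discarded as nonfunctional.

Weakened E. coli type I-E variants can fail to reduce plaques yet lower target-plasmid transformation about tenfold. For Cas9 this is unsettled, so treat unprotected strains as unresolved.

Electroporate each induced strain and its parent separately with empty vector, a protospacer-plus-PAM target, and a single-mutation escape version. Compare colonies per microgram within strains over at least three repeats. The parent should restrict the target, and escape should match empty; otherwise, examine induction and the DNA preparations. Keep every deletion that shows a drop with the target alone, because it still interferes.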